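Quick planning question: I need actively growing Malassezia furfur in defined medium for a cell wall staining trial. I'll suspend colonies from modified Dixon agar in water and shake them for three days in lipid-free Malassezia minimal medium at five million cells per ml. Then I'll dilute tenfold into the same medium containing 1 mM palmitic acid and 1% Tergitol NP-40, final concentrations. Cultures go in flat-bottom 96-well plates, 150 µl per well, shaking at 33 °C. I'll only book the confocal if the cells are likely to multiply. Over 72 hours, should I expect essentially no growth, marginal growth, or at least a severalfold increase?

After dilution we have 500,000 cells per ml, and 1 mM palmitate supplies about 256 µg of fatty acid per ml. Malassezia cannot make its own fatty acids, so that pool sets our ceiling. Allowing 2 to 5 pg of lipid per new cell, it could support 50 million cells per ml or more. Even if only a tenth were accessible, we would have enough for a tenfold increase.

Delivery could be limiting, since palmitic acid is solid and barely soluble at 33 °C. But 1% Tergitol NP-40 is roughly 5 mM, well above its micelle threshold, so we have a reservoir that replenishes dissolved fatty acid as cells consume it. Some precipitation would not exhaust that margin. This Tergitol has a long, hydrophilic ethoxylate chain and is mild toward yeasts, so we shouldn't expect the membrane damage associated with the similarly named lysis detergent Nonidet P-40.

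The harder question is whether one saturated fatty acid can make a working membrane. The cells need unsaturated chains too, and Tergitol, unlike Tween, supplies no fatty acid esters. However, M. furfur is among the least demanding members of its genus and has the capacity to elongate and desaturate imported fatty acids. Desaturation needs oxygen, which a shaken 150 µl well should supply comfortably at our starting density.

Three days without lipid will draw down reserves and Dixon carryover, but the other nutrients remain available, so I'd expect mostly arrest rather than death. Suppose half the cells survive, lag for a full day and then double only every twelve hours. We would still finish at eight times the starting count. The temperature suits this species, and modest evaporation would not erase that gain.

Expect at least a severalfold increase over 72 hours, and book the confocal. I'm reasonably confident, with the remaining uncertainty mainly in how well your strain uses palmitate alone.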